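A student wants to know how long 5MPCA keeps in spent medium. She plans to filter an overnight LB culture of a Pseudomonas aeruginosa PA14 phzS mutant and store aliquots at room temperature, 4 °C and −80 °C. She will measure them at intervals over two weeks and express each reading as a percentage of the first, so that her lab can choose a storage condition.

**1. What must be true on day zero, and why might it not be?**

The filtrate must hold substantial 5MPCA. Although PhzS consumes this compound, mutants lacking it do not always accumulate any to speak of. Their overnight LB supernatant has almost none in at least one P. aeruginosa strain. Percentages calculated from such a start would describe background signal.

**2. Which starting material is the better default?**

She should use E. coli constitutively expressing phzA-G, phzM and phzS carrying the T998 frameshift, grown overnight in LB at 30 °C under selection and then filtered. This gives 5MPCA in a crude mixture of unknown concentration, so her results will describe relative loss in that mixture.

**3. How should she choose what to store?**

Laboratories disagree on these sources, so she should analyse fresh producer filtrate, plus early and overnight mutant and parent filtrates, by LC-MS at m/z 239.0815. Redness is only a rough guide. If the mutant's signal is substantial, she can keep it, with a phzM mutant as the blank. If not, she should aliquot the confirmed producer filtrate.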